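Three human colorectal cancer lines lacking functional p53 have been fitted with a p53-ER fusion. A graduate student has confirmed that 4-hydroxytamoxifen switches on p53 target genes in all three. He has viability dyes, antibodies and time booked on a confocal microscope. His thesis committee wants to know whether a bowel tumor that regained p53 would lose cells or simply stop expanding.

Most people would first treat monolayers and count dead cells. Consider how that count arises. A cell is scored as killed only if p53 activates, its surroundings permit death, and the corpse is detected. Ignoring background, we can write:

Observed killing ≈ P(activation) × P(death given activation, in this format) × P(detection given death).

Target genes check the first factor, and staurosporine checks the third. Neither checks the second, which can be near zero on plastic even when tumors undergo apoptosis. Three-dimensional Matrigel culture can reveal that missing death. The basis is Kras-driven mouse lung cancer, the mechanism is unsettled, and other groups' findings are mixed, so he must compare formats in his own lines. The procedure follows from these factors.

1. To address the second factor, make gels the main experiment, with monolayers beside them. Embed about 5,000 cells per chamber in cold 3:2 Matrigel and medium, solidify at 37°C, and overlay with medium. Keep colonies separate.
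2. To supply activation, wait 48 hours, then give 100 nM 4-hydroxytamoxifen or vehicle, renewed daily. Treat fusion-free cells in both formats to exclude toxicity.
3. To protect detection, stain undisturbed gels at 72 hours with calcein AM and ethidium homodimer. Compute dead / (live + dead) over several depths.
4. To identify apoptosis, fix duplicate gels in 2% paraformaldehyde followed by 1% glutaraldehyde, one hour each. Quench, inspect background, permeabilize, block, and incubate overnight with cleaved caspase-3 antibody, initially at 1:200.
5. Because survivors may arrest, pulse additional wells with BrdU. Release cells for cytometry with recovery solution for 45 minutes at 4°C, then trypsinize.

Apoptosis is supported when both death readouts exceed the same format's vehicle, and death extends beyond large colony centers, which can die unprompted. He should present both formats, labeled, and seek confirmation from TUNEL and Ki67 in tumors.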